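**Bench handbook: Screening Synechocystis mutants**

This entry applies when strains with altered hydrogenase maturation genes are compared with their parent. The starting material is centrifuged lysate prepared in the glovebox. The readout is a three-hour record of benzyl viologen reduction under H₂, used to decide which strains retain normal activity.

1. **Desalt every lysate into anoxic buffer.** Raw supernatant can stall even without air exposure, making a healthy strain look impaired. Small inhibitors or lingering oxygen are the suspected causes.
2. **Add fresh reduced glutathione to 2.5 mM, with protein at 0.5 mg/mL, and assay anoxically.** Desalting alone gives a temporary gain. Both steps together can yield about twice the top rate and keep the reaction going for hours.
3. **Check parental lysate with neither step, the first only, and both.** Supporting evidence is narrow, and preparations vary.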